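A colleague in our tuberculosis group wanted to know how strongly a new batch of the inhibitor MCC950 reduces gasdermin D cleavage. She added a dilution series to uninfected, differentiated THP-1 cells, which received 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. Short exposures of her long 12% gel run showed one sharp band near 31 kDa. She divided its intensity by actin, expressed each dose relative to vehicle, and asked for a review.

The first thing most people would try is ordinary densitometry of that band, and here it is the right choice.

Extra care is needed when THP-1 cells are infected with mycobacteria. There is some evidence that they can then contain two gasdermin D fragments at 30–32 kDa, both recognized by different antibodies, with only one matching the pore-forming product. Adding them together overstates activation, so the correct band is identified against lysate from cells treated with LPS and nigericin.

Her cells were uninfected, and LPS plus nigericin was their stimulus. Her vehicle lane is therefore the very preparation used to locate the canonical fragment. The gel was well resolved and shows a single band, so there is no competing species to exclude and no reason for another identification experiment.

She should keep her calculation, dividing band/actin at each dose by band/actin with vehicle, using exposures in the linear range and independent replicates as usual. She can go ahead and plot the result as inhibition of gasdermin D cleavage.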